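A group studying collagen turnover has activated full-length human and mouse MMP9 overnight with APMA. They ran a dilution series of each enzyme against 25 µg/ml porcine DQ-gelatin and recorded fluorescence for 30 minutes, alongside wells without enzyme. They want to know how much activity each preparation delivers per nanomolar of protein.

Most people would first subtract the blank slope and divide by enzyme concentration. Following the signal from its source shows why that works here.

Dyes crowded on intact substrate quench one another, and cleavage relieves the quenching. While little substrate has been consumed, fluorescence grows as F(t) = F₀ + (b + aE)t, where b is background drift, E is enzyme concentration, and a is activity per unit enzyme on that substrate. The sample slope is b + aE, and the blank slope is b. Therefore, a = (sample slope − blank slope) / E.

Because a belongs to an enzyme and substrate together, it can be near zero for a healthy enzyme. Limited evidence suggests this happens with 1 nM mouse MMP9 on human DQ-collagen IV. These wells contain porcine gelatin, which both enzymes cleave, so that concern does not apply.

Fit the initial slopes, keep the dilutions where corrected slope is proportional to E, and calculate a for each preparation. Report the two values as activities on gelatin.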